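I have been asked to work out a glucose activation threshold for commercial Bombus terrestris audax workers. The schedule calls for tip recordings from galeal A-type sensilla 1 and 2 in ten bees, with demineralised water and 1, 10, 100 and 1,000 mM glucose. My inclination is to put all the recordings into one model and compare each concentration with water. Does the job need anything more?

Pooling causes trouble on the worker galea when it includes sensilla 4–6. They fire more to water than sensilla 1–3, and in practice sorting does not separate those spikes from the main sugar neuron's. My schedule contains only positions 1 and 2, both in the quieter group, so I have nothing to exclude.

I will keep all the recordings, fit the mixed model with bee as a random effect, and report the lowest glucose concentration whose response exceeds water at post hoc p<0.05.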